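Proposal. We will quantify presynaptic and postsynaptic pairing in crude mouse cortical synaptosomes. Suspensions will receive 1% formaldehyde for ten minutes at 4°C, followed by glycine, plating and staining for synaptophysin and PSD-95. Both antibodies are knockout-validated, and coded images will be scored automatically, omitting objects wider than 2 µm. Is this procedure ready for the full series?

Review. Antibody specificity is the customary objection, but the knockout validation answers it. I am more concerned that contacts will be counted after a reactive treatment of freely mixing objects. Processing can impose a geometry of its own, as when muscle embedded in resin gives X-ray peaks from a lattice much tighter than the living one. Here, unrelated presynaptic and postsynaptic particles could be joined and raise the pairing score. Small false pairs would pass your size filter.

Please revise before starting. Formaldehyde clumps suspended synaptosomes under exactly these conditions, probably because glycine cannot stop it completely. Substitute the crosslinker EGS, at 2–2.5 mM in PBS for ten minutes, then quench with 50 mM glycine. Leave the suspension for an hour on positively charged, APTES-treated glass, which holds the negative particles without spinning or further crosslinking.

Some aggregation precedes any fixation, so remove avoidable pelleting steps and pauses. Also add a control in which separately dyed aliquots are mixed before processing. Two-colour particles should be rare before you rely on the pairing score.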